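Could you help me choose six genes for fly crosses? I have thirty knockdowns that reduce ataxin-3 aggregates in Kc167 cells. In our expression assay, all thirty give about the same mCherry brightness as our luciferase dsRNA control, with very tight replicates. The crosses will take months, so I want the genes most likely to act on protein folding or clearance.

Choosing now could commit you to genes that merely reduce transgene output. Luciferase dsRNA might lower expression through a chance host match, and hits that equal it would be just as low, however tight the replicates.

First, run it beside untreated cells and an unrelated control dsRNA, identically induced, and compare per-cell brightness across independent experiments. If all agree, choose your six. If only luciferase is low, multiply each hit-to-control ratio by the luciferase-to-untreated ratio. Retest those still near 1 for expression and aggregation against a validated control before ordering flies.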